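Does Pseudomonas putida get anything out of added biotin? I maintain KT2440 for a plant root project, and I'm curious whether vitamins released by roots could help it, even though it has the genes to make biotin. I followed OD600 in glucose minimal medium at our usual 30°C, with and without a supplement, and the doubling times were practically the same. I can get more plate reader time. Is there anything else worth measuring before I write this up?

Matching curves like these arise when the cells' own synthesis keeps up with demand, or when stray biotin supplies both cultures. The first possibility can depend on temperature, and you have tested only your organism's optimum. In Staphylococcus aureus, a biotin benefit can be absent at the 37°C optimum and substantial at 30°C. Results across laboratories are inconsistent, and P. putida may behave differently, so check it as follows.

1. Above all, run both treatments below, at and above your own optimum, for example at 20, 30 and 35°C. A temperature of 30°C is cool for S. aureus but ordinary for your strain.

2. Use streptavidin to deplete any medium that could contain traces of biotin. Even a few nanomolar may be enough to hide a difference.

3. Wash the overnight culture and dilute it heavily, with OD600 0.0001 as a starting point. Test any larger inoculum first, because it brings more biotin along.

4. Set up wells with no biotin and with 4 nM biotin, plus blanks. A convenient arrangement is 500 µL per well in a shaken 48-well plate, measured every 15 minutes. These settings are borrowed from S. aureus and may need adjusting.

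5. Add a biotin synthesis mutant if one is available. Growth only in supplemented wells shows that background biotin is low enough.

6. Let the slower culture set the duration, using time = lag + doubling time × log2(target OD/starting OD). A thousandfold rise takes about ten doublings, so the cool run could be long.

7. Subtract the blanks, fit ln(OD) against time within each exponential phase, and divide ln2 by the slope to get doubling time.

Repeat with independent cultures and list the temperature and medium for each result. If the mutant control works and the curves still match, explore temperature before resorting to longer starvation. For now, you can say only that you detected no benefit at 30°C in this medium.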